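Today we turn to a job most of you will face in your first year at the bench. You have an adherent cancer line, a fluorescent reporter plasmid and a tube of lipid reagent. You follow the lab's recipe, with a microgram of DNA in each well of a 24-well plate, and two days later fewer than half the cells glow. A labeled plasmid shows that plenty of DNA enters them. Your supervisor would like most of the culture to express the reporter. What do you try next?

Most people add DNA, which assumes that delivery is the bottleneck. But your cells already take up plenty. Some lines, PC-3 among them, react strongly to foreign DNA, probably through sensors such as cGAS and IFI16, and their defenses can suppress expression. Your standard dose may be ten times too high, and cutting it can turn a minority of positive cells into a clear majority.

So go down, and go a long way. With 50,000 cells per well, set up triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. Give every well the same lipid volume. For PC-3, use 2.75 µL of Lipofectamine LTX, and regard 0.1 µg as the likely choice.

Now resist two habits. Don't shrink the lipid to preserve the usual ratio, because 27.5 µL per microgram is fine here. And don't make up the difference with empty vector. It is foreign DNA too, so it may undo the gain, although that is untested.

At 24 and 48 hours, record percent positive, brightness and viable count, since they may peak at different doses. If you intend to sort, multiply viable count by positive fraction. Take the lowest dose on the plateau. Then try leaving serum in during transfection, which may add a few points. If you still need more, try electroporation.

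How do you know whether your line reacts this way? Measure IFNL1 by RT-qPCR, or secreted interferon lambda by ELISA, at each dose and with lipid alone. Downstream antiviral genes tend to stay on even at low doses, so they tell you little. Look for cytokine induction, because merely having sensors is insufficient. T cells keep antiviral genes on constantly and may be limited by uptake, while HEK-293T cells largely lack the sensors.

Finally, the evidence is narrow and the immune explanation is unproven, since the altered ratio might simply make better complexes. Confirm the benefit with your own construct.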